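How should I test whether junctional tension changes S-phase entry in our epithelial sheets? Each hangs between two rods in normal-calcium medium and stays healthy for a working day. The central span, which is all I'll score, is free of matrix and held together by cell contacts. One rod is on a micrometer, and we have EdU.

Best answer: Pulling on a tissue can engage two sensors whose effects cancel. On coated membranes, matrix contacts can activate growth-promoting focal adhesion kinase (FAK), even with few visible adhesions, probably hiding inhibition from junctions. Reports are mixed, so membrane users should check by running both the stretch comparison and junction knockdowns under continuous FAK inhibition.

That competing signal needs a matrix to pull on the cells, and your span has none. Its load passes from cell to cell.

Use the ordinary paired design, without an inhibitor. Extend one sheet, leave its partner at resting length, and give both 10 µM EdU for the last two hours. Compare their labelled fractions across at least four independent preparations.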